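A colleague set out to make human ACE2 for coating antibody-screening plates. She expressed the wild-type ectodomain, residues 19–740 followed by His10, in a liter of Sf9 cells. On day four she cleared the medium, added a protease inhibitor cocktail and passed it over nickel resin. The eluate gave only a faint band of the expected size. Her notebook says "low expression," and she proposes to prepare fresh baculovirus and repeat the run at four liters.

The diagnosis is premature, because an eluate reveals only protein that still had a tag. ACE2 is a zinc-dependent carboxypeptidase and can digest its own C-terminal histidines while it accumulates in the flask. A well-expressing culture then looks like a failed one. Her cocktail arrived days after the trimming would have begun, and fresh baculovirus would encode the same active enzyme.

She should first run saved medium on duplicate blots, one with anti-ACE2 and one with anti-His. If both are faint, expression does need attention. If ACE2 is plentiful and His is faint, the tag has been lost.

In that case, the change that matters is recloning with T371W. Plate coating requires no catalysis, and this bulky residue fills the substrate pocket so that the tag stays on. A single liter should then supply roughly 10 mg. Keeping the wild type and including 1 mM EDTA from infection also saves the tag, but returns a milligram per liter at best. She should grow the mutant without EDTA, and bear in mind that antibodies against the pocket itself may bind it differently.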